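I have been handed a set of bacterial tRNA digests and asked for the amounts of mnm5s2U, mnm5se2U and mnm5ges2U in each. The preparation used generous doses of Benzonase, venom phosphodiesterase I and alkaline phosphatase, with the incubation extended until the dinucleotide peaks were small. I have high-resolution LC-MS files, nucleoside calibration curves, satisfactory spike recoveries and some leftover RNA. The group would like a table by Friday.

What catches my eye is how hard this digestion was pushed. With these enzymes, cleaving the resistant dinucleotides apparently also produces an unidentified species 154 Da heavier than each nucleoside. My ion list omits it, so I could undercount with hardly any dinucleotide left. The spikes cannot reassure me, since they never had to be cut out of RNA.

I will therefore extract three protonated ions per target:

| Target | Nucleoside | +154 species | Dinucleotide with uridine |
|---|---|---|---|
| mnm5s2U | 304.096 | about 458.1 | 610.121 |
| mnm5se2U | 352.041 | about 506.0 | 658.066 |
| mnm5ges2U | 440.221 | about 594.2 | 746.247 |

For negative-mode files, I subtract 2.015. The forms may elute apart, so I will search every retention time. Only the nominal 154 shift is known, which means starting at ±0.2 and tightening around whatever mass I measure. A candidate counts if it has the right isotope pattern, gives modified-base fragments and is missing from an enzyme-only blank.

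Next I divide each area by that form's own response factor and add the three amounts. Our curves cover only free nucleosides. If I borrow their slopes for the other forms, I must call the total semiquantitative.

With the leftover RNA, I will vary enzyme dose and incubation time to see whether the sum holds steady as its parts shift. Ideally I will also digest a known quantity of modified oligonucleotide, which tests recovery through the cleavage itself.

If the extra forms prove negligible, the existing curves will do. If they are substantial and I cannot calibrate them, I can validate another digestion, give the free amounts as lower bounds, or report detection only. I will not apply a fixed correction, because the evidence is qualitative, comes from one laboratory working in negative mode, and leaves the product's abundance unknown.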